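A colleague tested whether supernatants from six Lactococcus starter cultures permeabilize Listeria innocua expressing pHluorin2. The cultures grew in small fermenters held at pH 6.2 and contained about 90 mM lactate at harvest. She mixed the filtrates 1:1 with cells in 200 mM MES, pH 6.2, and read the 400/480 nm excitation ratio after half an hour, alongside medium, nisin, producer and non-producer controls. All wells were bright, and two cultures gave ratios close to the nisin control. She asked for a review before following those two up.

Her reading is sound. The ratio becomes unreliable when a supernatant is both rich in lactate and acidic, around pH 4 to 4.5. Such a sample can dim the reporter and remove its two excitation peaks even in strong MES, which is the reason for neutralizing it and looking for the trough at 440 nm. Her fermenters, however, were held at pH 6.2. The filtrates already match the assay buffer, and lactate at this concentration and pH is not expected to kill the sensor during the incubation. There is nothing to neutralize, and she can finish in the usual way.

1. Keep the existing measurements. Equal volumes, a 30-minute incubation and emission at 520 nm are the appropriate conditions.
2. Calculate R = F400/F480 for each well, where F is the fluorescence at the stated excitation wavelength.
3. Look over the controls. Sterile medium defines intact cells, and 10 µg/mL nisin defines fully permeabilized cells. The non-producer should sit near the medium value, with the known producer clearly below it.
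4. Convert each sample using percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin).
5. Call values of 50% or less hits. Her two candidates qualify, since ratios near the nisin control correspond to values near zero.
6. If she also wants to find inhibitors that leave membranes intact, add an equal volume of rich broth to the wells. Compare the rise in absorbance at 600 nm over four hours with untreated and antibiotic controls.
7. Confirm the two hits with fresh supernatants, again at pH 6.2.

She can report the two cultures as candidate producers of membrane-damaging activity. Any culture scoring above the threshold is negative for this sensor, at this dose and under these growth conditions, although it might be active under others. The follow-up should go ahead as she proposed.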